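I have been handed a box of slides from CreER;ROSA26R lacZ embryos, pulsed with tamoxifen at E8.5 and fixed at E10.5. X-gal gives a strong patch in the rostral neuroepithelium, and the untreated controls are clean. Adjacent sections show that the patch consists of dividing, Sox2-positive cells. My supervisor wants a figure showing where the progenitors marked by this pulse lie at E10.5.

Do I need anything beyond these slides? If I were claiming that a brain region receives no neurons, I would check Cre timing and efficiency, then compare a neuronal reporter. Reports conflict on whether ROSA26R catches every neuron, so that would need testing in our line.

However, I am locating marked progenitors, which ROSA26R shows and a Tau reporter would miss. Undetected neurons cannot affect this figure. I will outline the blue patch across serial sections, align it with Sox2, and put the driver and pulse time in the legend.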